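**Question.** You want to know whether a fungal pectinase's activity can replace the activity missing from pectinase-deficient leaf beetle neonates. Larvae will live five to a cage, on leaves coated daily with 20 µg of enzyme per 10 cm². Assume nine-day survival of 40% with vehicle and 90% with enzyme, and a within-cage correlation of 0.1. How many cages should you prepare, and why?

**Model answer.** The quoted gap compares a whole agent with nothing, although the question concerns just one of its properties. Such a gap includes whatever any similar agent would do. In fly neurons, for example, a gene-silencing RNA with no target can activate an energy sensor, possibly by engaging the silencing machinery, so flies expressing none make a misleading baseline.

Here the enzyme is also exposed protein, offered to larvae that can barely reach the protein inside leaf cells. Sizing for 40% versus 90% gives about eleven larvae per group before clustering, but that gap overstates catalysis, and so few could not reliably isolate it.

Even boiled enzyme can partly rescue these animals, probably as food. Four groups are therefore needed: vehicle, active enzyme, verified inactive enzyme and an equal mass of albumin. Active versus inactive measures catalysis, while albumin versus vehicle measures the protein benefit.

Without a pilot, place both protein controls at 65%. For 80% power at two-sided α = 0.05, separating 65% from 90% takes about 40 larvae per group, and separating it from 40% takes about 60. Multiply the larger by 1 + (5 − 1) × 0.1 to get 84. Prepare 17 cages per group, or 68 altogether, and more if a pilot puts the controls well away from the midpoint.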